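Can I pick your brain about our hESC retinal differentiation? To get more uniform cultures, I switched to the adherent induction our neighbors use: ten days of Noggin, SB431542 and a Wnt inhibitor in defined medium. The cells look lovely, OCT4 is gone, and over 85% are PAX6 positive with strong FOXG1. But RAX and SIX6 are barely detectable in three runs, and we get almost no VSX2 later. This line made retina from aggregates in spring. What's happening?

You're almost certainly making telencephalon. Dual SMAD plus Wnt inhibition is a standard cortical recipe, and PAX6 with strong FOXG1 but no RAX or SIX6 fits that fate. The likeliest culprit is ten days of SB431542 and Noggin together. In adherent hESCs, some Activin/Nodal and BMP signaling supports eye field identity, and even the first few days of SB431542 can impair it. This varies between systems, so test it in your line. Wnt inhibition may reinforce the bias.

I'd run one plate comparing your current protocol, all inhibitors withdrawn at day 3, and the same withdrawal followed by about 50 ng/mL BMP4 on day 6. Run each with and without SB431542 from day 0, and add an arm with BMP4 but no inhibitors. Wash out the Noggin thoroughly, and dilute the BMP4 with half medium changes every three days. If you have spare wells, try BMP4 on day 4 too, since monolayers can commit earlier, and IGF1 at 10 ng/mL.

Check RAX, SIX6 and FOXG1 around days 10 to 12, then VSX2 around days 20 to 25. PAX6 and LHX2 won't separate the two fates. If omitting SB431542 restores RAX, leave it out. If withdrawal alone does, the inhibition simply lasted too long. Flat, non-neural epithelium suggests BMP4 came too early or too strong.

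Run your spring aggregate protocol alongside as a control, and thaw an earlier vial if that also fails. It's your best fallback too: seeding about 9,000 cells per low-attachment V-bottom well with ROCK inhibitor should give you the uniformity you wanted.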